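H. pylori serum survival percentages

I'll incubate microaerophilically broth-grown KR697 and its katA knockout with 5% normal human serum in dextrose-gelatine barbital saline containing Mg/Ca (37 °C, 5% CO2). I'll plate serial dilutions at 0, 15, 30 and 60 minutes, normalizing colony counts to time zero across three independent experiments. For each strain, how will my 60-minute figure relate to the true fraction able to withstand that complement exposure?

We can write the 60-minute figure as the fraction surviving complement multiplied by whatever change in colony count would have happened anyway. The question is how far that second factor sits from one for each strain.

Oxygen is the obvious candidate, because 5% CO2 in air is well above the oxygen level these cells grew in, and the knockout lacks catalase. To create a false twofold difference, the conditions alone would have to kill half the mutant cells in an hour while sparing the parent. However, healthy H. pylori generally tolerate an hour of such handling, with losses in air developing over several hours. Catalase mutants are vulnerable to a peroxide challenge, but we add no peroxide or phagocytes, and they retain AhpC for clearing the small amounts they make. We also have a buffered medium with protective gelatine and serum protein. Background death should therefore be small beside complement killing, to which this species is quite sensitive.

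Could growth push the figure the other way? With a doubling time of roughly three hours or more in good broth, we would gain at most about a quarter in an hour. In barbital saline with only 5% serum, we should gain much less.

Finally, we need time zero to represent the unharmed input. Complement takes minutes to assemble lethal complexes at this serum concentration, and serial dilution largely stops further activation, so a promptly diluted sample gives us a sound denominator.

For both KR697 and the katA knockout, we should therefore expect the 60-minute percentage to approximate the true fraction able to withstand that exposure, with no substantial extra bias in the mutant. A parallel tube of heat-inactivated serum would document this, and we would expect it to stay near 100% for both strains.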